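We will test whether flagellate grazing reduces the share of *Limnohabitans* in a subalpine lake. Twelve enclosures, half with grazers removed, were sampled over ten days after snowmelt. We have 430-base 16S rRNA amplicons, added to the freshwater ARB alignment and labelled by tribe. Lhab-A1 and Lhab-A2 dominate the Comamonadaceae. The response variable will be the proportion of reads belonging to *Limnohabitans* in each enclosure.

Genus membership will be settled before grazing is modelled. Lhab-A2 appears to combine *Limnohabitans* (LimD) with *Polaromonas* relatives, so summing Lhab labels could attribute another lineage's response to *Limnohabitans*. The size of this error is unknown, and both lineages can inhabit mountain lakes.

1. We will export references spanning each candidate tribe and add near-full-length sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus.
2. We will remove all gaps and realign references and amplicons together in MAFFT. Few bases separate these genera, so small errors in the curated alignment can move branches without bootstrapping revealing it.
3. We will select a substitution model from the data and build maximum likelihood and Bayesian trees from both alignments, at full length and trimmed to our region.
4. Where a tribe splits, we will identify which part each variant joins, checking any probe sites covered.

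Only variants supported within *Limnohabitans* at both lengths after realignment, with no conflicting signatures, will enter the numerator. Unstable variants and Lhab-A4 will remain Comamonadaceae with their tribe labels, and we will report whether including them changes the grazing effect.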